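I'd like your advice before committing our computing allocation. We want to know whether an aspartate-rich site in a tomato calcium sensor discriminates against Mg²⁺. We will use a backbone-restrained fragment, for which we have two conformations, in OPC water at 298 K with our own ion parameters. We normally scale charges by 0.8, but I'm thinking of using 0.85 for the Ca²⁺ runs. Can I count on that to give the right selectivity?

Spend the first part of the allocation testing both ions on acetate with your own parameters, because no, you can't count on it. The 0.85 value was fitted to a broad experimental range for acetate in SPC/E water at 310 K with one parameter set. It hasn't been shown to make protein results more accurate.

Staying at 0.8 unchecked is risky too. In that acetate model it weakens Ca²⁺ binding enough to favor Mg²⁺ wrongly by about 3 kJ/mol. A similar error in yours could hide part of a real calcium preference, regardless of run length. Here is what I would do.

1. Give each ion about 3 μs per condition with acetate in OPC at 298 K. Apply well-tempered metadynamics to water coordination and the ion–carboxyl carbon separation. Take switching radii of 0.275 nm for Mg²⁺ and 0.310 nm for Ca²⁺ at 0.8.

2. Define binding as a separation below 0.4 nm, and account for standard volume and ionic strength. Set both free energies and their difference against experiment, first without and then with solvent-shared pairs. Resolve any cutoff dependence by matching what was measured.

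3. Leave alone any ion that passes, and adjust any that fails. Should Ca²⁺ underbind, test 0.85 with a 0.3067 nm radius. Require bound carboxyl oxygens to stay close to 0.21 nm from Mg²⁺ and 0.23 nm from Ca²⁺.

4. Carry each ion's accepted factor over to the fragment's charges, keeping the system neutral. If the factors differ, so will the fragment's charges.

5. Calculate selectivity in both conformations, because the structure you restrain can influence it.

Present the sensor's selectivity together with the acetate baseline. If the preference survives both conformations and both parameter choices, report it as your model's prediction. If it flips, show all the results and call it unresolved.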